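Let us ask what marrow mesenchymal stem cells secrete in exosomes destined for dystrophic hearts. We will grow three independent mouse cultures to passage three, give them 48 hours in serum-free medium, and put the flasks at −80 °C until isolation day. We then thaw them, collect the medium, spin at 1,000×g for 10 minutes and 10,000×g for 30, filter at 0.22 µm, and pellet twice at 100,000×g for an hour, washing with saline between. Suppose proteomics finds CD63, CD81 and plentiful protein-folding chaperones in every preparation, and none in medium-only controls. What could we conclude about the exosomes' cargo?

The interpretation depends on whether the pelleted material was secreted or came from broken cells. With medium taken from healthy cultures, the two clearing spins and the filter would remove most cells, mitochondria and large debris. Here, however, the flasks go to −80 °C before the medium is collected, so the cells are frozen and thawed in it without cryoprotectant. Most will rupture, releasing cytosol and fragments of endoplasmic reticulum, mitochondria, endosomes and plasma membrane.

Many such fragments reseal into vesicles small enough to remain suspended at 10,000×g, pass a 0.22 µm filter and pellet at 100,000×g, along with large protein complexes. The saline wash simply pellets them again. The scale is serious: cells contain roughly a hundred or more times as much protein as they release in small vesicles over 48 hours, so carrying over even one percent could rival the true secreted material.

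Chaperones are among the most abundant proteins in the cytosol and endoplasmic reticulum, so lysis predicts exactly this finding. Real exosomes can carry HSP70 and HSP90, but these preparations cannot distinguish the sources. CD63 and CD81 do not help, since they also occur in cellular endosomes and plasma membrane. Medium-only controls contain no cells to rupture, and all three cultures share the same freezing step.

The result would therefore show only that chaperones are present in a small-particle fraction of freeze-thawed cells plus their medium. Much of the signal probably comes from lysis, and it cannot be assigned to exosome cargo. The isolation should be repeated with medium taken from live cultures of checked viability and cleared at 1,000×g and 10,000×g before only the supernatant is frozen. Calnexin, GRP94 and cytochrome c should then be strongly depleted relative to cell lysate. Chaperones that still float with CD63 and CD81 on a density gradient, and resist protease unless detergent is added, could reasonably be called vesicle cargo.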